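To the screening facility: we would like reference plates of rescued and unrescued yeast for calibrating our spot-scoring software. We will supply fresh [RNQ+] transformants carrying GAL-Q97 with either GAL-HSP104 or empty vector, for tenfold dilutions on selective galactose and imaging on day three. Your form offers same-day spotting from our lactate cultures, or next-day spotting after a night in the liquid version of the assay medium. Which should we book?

Thank you for the construct details. They show that your positive standard begins making its protection only when the challenge begins. If protection develops more slowly than damage, a standard like that can look almost negative, and any threshold based on it will be distorted.

In your strains, Q97 aggregates within hours of meeting galactose, leaving Hsp104 little time. Same-day spots may contain only scattered colonies. Software tuned on them would separate the classes poorly, or learn to ignore real suppression as specks.

Please book the next-day service, with selective 2% galactose as the overnight medium. For this system, that gives uniform Hsp104 spots while the vector stays inhibited, probably because cells shed Rnq1 seeds over time and the protected ones grow out. We will treat both strains identically and equalize densities just before spotting.

If you can spare some lactate culture, we will also spot one plate directly, as an example of how a true suppressor can look by that route. Have the software count the isolated colonies on it and compare them with empty vector, instead of filtering them out.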